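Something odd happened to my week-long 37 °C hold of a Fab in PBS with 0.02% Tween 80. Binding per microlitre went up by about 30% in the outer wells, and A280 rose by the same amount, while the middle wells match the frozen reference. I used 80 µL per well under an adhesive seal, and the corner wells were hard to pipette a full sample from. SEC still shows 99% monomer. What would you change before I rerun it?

Your outer wells almost certainly lost water by evaporation. Binding and A280 rose together, so activity per milligram is unchanged, and a 30% rise means that 80 µL shrank to about 62 µL, which fits the awkward pipetting in the corners. The Fab itself looks stable, given that the middle wells match the reference and SEC shows 99% monomer.

For the rerun, I'd use low-binding screw-cap tubes with O-rings, with 200 µL or more in a 0.5 mL tube if you can spare it. Use a separate tube for each timepoint, ideally in triplicate. Keep them in an incubator, where the whole tube is warm, because an open heat block lets water condense under the cap.

If you need the plate format, use polypropylene with a foil heat seal and raise the volume to 150 to 200 µL if the wells allow. Put samples in the inner 60 wells, fill the perimeter with water, and keep the plate in a closed box with wet paper towels, away from the fan. If adhesive seals are all you have, choose aluminium foil and press it down with a roller, especially along the edges. Spread replicates across the plate so that position can't masquerade as a treatment effect.

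Weigh each sealed tube before and after the hold, aiming for less than about 2% loss of liquid. For a plate, try a few days with buffer and a dye first, then compare the absorbance of equal aliquots from edge and centre wells, since total weight can hide local losses. Before opening anything, let it cool, spin down the condensate and mix. Measure A280 on every sample and report binding per milligram against the frozen reference.

You may not need to repeat this run if the middle wells give you enough replicates. The outer wells can serve as supporting data once normalised to A280, with a note that their salt and Tween were concentrated too.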